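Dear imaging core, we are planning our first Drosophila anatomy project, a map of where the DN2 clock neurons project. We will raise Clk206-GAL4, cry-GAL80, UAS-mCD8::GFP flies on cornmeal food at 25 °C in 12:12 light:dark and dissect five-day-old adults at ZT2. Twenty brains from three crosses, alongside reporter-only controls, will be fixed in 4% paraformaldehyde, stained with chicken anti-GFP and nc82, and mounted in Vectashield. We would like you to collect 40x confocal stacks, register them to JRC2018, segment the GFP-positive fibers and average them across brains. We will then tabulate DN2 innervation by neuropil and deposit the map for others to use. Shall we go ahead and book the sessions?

The map will describe whatever carries GFP, so the central question is how a fluorescent fiber earns the label DN2. GAL4 activates the reporter wherever the Clk fragment is active, and cry-GAL80 removes that expression only where enough repressor is made. DN2s should escape, but CRY-negative cells also occur among the DN1p, DN3 and lateral clock neurons. Any of these that express the driver could remain labeled, as could non-clock cells or incompletely repressed CRY-positive ones.

Nothing downstream separates these sources. Reporter-only controls reveal leak and antibody background, but they cannot reveal unwanted GAL4 activity. The nc82 channel identifies neuropil without identifying cells. Segmentation then pools all labeled fibers, and averaging preserves a reproducible contaminant just as well as a true projection. With only about two DN2s per hemisphere, even one extra neuron could contribute a substantial false territory.

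Other concerns carry less weight. Clock neuron arbors can remodel over the day, but dissection at ZT2 gives a defined snapshot. Fixation and mounting distort tissue, although nonrigid registration through nc82 should be adequate for neuropil assignments. Membrane GFP fills dendrites and passing axons as well as terminals, which is acceptable for a projection map that makes no claim about synaptic output.

The full booking should wait for one precaution, which is a small pilot establishing whose fibers are labeled. Co-stain a few brains for PER, which should be readily visible at ZT2, inventory every GFP-positive cell body, and follow neurites from those identified as DN2 by staining and position. If only DN2s contribute to the arbors, proceed as planned. If other arbors overlap, use sparse stochastic labeling and average only fibers traceable to DN2 cell bodies. It is uncertain whether this combination labels extra cells, but fairly clear that the present workflow could deposit their fibers under the wrong name.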